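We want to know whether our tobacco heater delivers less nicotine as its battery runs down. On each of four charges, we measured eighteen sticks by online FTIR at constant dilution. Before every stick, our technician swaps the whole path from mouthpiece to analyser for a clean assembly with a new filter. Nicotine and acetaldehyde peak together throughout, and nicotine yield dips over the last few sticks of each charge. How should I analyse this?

Keep every stick and analyse yield against position in the charge, as you would for any repeated performance test.

Falling nicotine can be a sampling artefact when successive heated-tobacco sticks share tubing and a filter. Condensate builds up, absorbs nicotine and releases it slowly, so the peak shrinks and trails the volatile gases. Your technician replaces that path every time, which means stick eighteen meets surfaces as clean as stick one did. The coinciding peaks agree with this. Restricting the analysis to early sticks would only remove the effect you want to measure.

1. Calculate each yield by integrating the background-corrected nicotine mass concentration, tail included, and multiplying by total diluted flow at the same temperature and pressure.
2. Plot yield against stick number, showing each charge separately.
3. Summarise the change within each charge, using a slope if the trend is roughly straight or the difference between the two halves otherwise.
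4. Report the mean change and its confidence interval, treating the four charges as your replicates.

Read a reproducible decline as a real fall in this heater's delivery over a charge.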